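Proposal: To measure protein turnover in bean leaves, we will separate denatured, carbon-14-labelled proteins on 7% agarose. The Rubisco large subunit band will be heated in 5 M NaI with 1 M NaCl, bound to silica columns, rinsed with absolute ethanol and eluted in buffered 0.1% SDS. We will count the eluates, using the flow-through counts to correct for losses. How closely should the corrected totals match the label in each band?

Review: Your accounting treats everything captured as recovered. That assumption is unsafe whenever a sample is cooked on its way to an adsorbent, because it may change into something that the adsorbent holds too well. Such a loss shows up in none of the liquids collected.

Protein melted out of agarose in iodide behaves like this on silica. Little runs through, but much apparently never elutes, and oxidative crosslinking in the hot solution is a possible explanation. Your correction would be small and your totals much too low, so you would underestimate incorporation.

Stranding on the column is best prevented at the melt. Make the mixture about 1% in fresh DTT or β-mercaptoethanol before it is heated, since even 2% DTT leaves recovery poor when added only to the eluent. Retain the 5 M NaI and 1 M NaCl for binding. Then process a known amount of labelled protein with and without reductant. The flow-throughs should be similar and the reduced sample's eluate richer. Base your correction on that eluate's share of the input.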